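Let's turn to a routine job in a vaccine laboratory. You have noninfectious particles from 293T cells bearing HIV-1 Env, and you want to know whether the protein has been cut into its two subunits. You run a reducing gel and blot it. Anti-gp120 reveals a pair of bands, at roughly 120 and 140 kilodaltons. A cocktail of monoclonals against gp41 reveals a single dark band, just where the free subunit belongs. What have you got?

You probably have a mixture of cleaved and uncleaved Env. Many people answer "two glycoforms of gp120," but ask yourselves who showed that this cocktail can see gp160. Antibodies can stain the free subunit beautifully and miss the precursor, and adding more of them guarantees nothing. Despite its name, gp160 can also run at 140.

So you ask an antibody to the membrane-proximal external region. Use 2F5 at two micrograms per milliliter, provided your strain has its epitope. Run particles without Env to judge background, and a matched amount of real gp160 to show that a negative would mean something. You are looking for specific staining of the top band alone, and faint is enough.

Then get corroboration. Strip the glycans completely with PNGase F and probe for gp120. Glycoforms collapse to around 60 kilodaltons, while precursor leaves an additional product around 90. On a lectin blot, GNA should lean toward the top band.

The cocktail failure rests on one clone, so run these checks on your own strain before claiming that cleavage predominates.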